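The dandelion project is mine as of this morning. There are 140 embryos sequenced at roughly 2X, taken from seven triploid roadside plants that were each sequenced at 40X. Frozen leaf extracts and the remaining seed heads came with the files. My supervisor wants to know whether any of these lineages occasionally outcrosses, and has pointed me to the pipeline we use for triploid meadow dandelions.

The standard move is to keep the meadow cutoff and count excess mismatches at maternal homozygous sites as pollen alleles, but that assumes all lineages share one error rate. A roadside genotype might mismatch itself enough to produce exactly the outcrossing I am looking for, triploid or not.

I will therefore make three libraries from each frozen extract and run them at 2X with the embryo protocol, adding known clonal and sexual material. I will use biallelic SNPs backed by at least 10–12 reads, one per kilobase, and check that 50 homozygous and 50 heterozygous sites survive per sample.

Next I will graph each plant's match to itself. Any low lineages get separate fifth-percentile regressions for both scores, with depth and control type tested. Where known clones are missing, I will relax the heterozygous limit by the fifth-percentile difference between ordinary replicates and clones.

Only embryos below their own lineage's homozygous limit become outcrossing candidates. About one clone in twenty will land there anyway, so I want seed flow cytometry before claiming rare sex.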